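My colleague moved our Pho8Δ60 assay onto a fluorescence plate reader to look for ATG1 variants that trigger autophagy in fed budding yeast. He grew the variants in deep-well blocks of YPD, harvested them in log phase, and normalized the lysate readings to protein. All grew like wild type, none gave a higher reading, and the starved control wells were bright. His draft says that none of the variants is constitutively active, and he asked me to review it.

The draft should call these results inconclusive. Whichever instrument reads it, activated Pho8Δ60 is a pool that growth continually dilutes. Its steady level above background is approximately flux × doubling time / ln 2, or just over two hours of flux in fast YPD cultures. A variant working at a fifth of the starvation rate would show only about a tenth of the four-hour starvation response. Matching growth leaves that gap just as small, and the bright controls came from cells that had nearly stopped dividing.

The essential addition is an arrest, performed as follows.

1. Maintain at least three cultures of each candidate and wild type in log phase overnight at 30 °C, preferably including synthetic medium. Use flasks to obtain enough cells.
2. Adjust to OD600 0.3, save a baseline sample, and divide each culture into three.
3. Bring one portion to 200 mM hydroxyurea by mixing nine volumes with one volume of 2 M stock, freshly made in the same medium. Do not substitute rapamycin, which induces autophagy.
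4. Give the second plain medium and dilute it as needed to maintain log phase. Starve the third of nitrogen for four hours.
5. Harvest 15–20 OD units of treated and untreated cells at four and eight hours, checking that the drug slows growth.
6. Compare activity per unit protein among arrested cultures. Active variants should rise while wild type holds steady. Rising wild-type activity means drug stress is interfering.

For any hit, confirm TORC1 activity by blotting phosphorylated Sch9 Thr737 alongside starved cells. Establish that the signal needs Atg17 but not Atg19, remembering that Atg11 can also support bulk autophagy. Use electron microscopy to seek autophagic bodies in drug-free pep4Δ cells.

This approach rests on a single Atg13 allele, and dilution has not been measured directly. Continued mass gain also prevents absolute flux estimates. Even so, flat readings after arrest would support his conclusion much better.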